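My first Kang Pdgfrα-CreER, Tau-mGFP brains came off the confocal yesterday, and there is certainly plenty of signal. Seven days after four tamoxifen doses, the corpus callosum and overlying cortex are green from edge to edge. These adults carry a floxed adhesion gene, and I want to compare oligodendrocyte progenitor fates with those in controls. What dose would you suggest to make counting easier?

Lowering the dose is unlikely to work. This pairing can give blanket, seemingly nonspecific GFP after just one dose, and at day 30 too. The cause remains untested.

Rebuild the cross with the less efficient Rivers Pdgfrα-CreERT2 line. Check for separable cells on days 7 and 30 alongside vehicle and Cre-negative mice, expecting some PDGFRα-positive progenitors among them. Since many progenitors will escape deletion, verify the outcome in Kang animals without Tau-mGFP. Start EdU water (0.2 mg/mL) on day 7, continue for about 24 days, and count EdU/CC1 double-positive cells per area.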